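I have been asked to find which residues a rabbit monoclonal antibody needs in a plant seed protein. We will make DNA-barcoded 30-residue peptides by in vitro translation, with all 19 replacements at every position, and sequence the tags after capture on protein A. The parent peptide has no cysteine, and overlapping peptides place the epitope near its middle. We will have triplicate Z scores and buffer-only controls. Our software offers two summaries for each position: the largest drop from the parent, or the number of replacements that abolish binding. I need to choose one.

The parent has no cysteine, so every position will have exactly one variant that introduces it. In PepSeq scans with mouse monoclonals and protein G, a single added cysteine can lower enrichment wherever it sits, even outside the epitope. With my rabbit antibody and plant peptide, that is a risk to check. If it happens, the largest-drop summary could make nearly every position look like a contact. Other flanking replacements can also move scores widely, with no consistent direction by amino acid, so the single worst score is a poor guide anyway.

The buffer-only controls will not protect me, because they correct for tag abundance and leave this effect in place. Disulfides might be responsible, or fewer tags might carry usable peptide, but I can choose a summary without knowing the cause.

My steps will be these:

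1. I will confirm that the parent scores well above a Z of 5, so that there is room to see a loss.
2. I will average the three replicates for each variant.
3. I will count the replacements at each position with a mean Z below 5. Requiring at least 12 of the 19 is a workable rule for a critical position, since it demands agreement among chemically varied residues.
4. I will use a few cysteine variants in the flanks as controls. They are already in the library.
5. If any conclusion hangs on a cysteine variant, I will compare cysteine with serine, alanine and wild type at about five positions well outside the epitope, in triplicate. If cysteine behaves like the others, I will analyse it normally. If it is consistently lower or higher, I will report it separately and exclude it from contact calls, without borrowing a correction factor.

I will choose the count of replacements, and I will call no contact where only cysteine lowers the score.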